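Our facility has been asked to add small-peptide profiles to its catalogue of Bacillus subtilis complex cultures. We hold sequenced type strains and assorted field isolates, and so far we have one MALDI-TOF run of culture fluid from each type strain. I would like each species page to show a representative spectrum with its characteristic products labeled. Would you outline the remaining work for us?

An authentic type or laboratory strain can show none of its species' characteristic lipopeptide even though the gene cluster is present. Organize the catalogue by strain, therefore, and let measured chemistry determine the labels.

Start by growing your type strains and field isolates together with verified producers. Take samples over roughly 8–72 hours from tryptic soy, LB and glucose–glutamate media.

Next, pair every fluid sample with a surface extract in 50% acetonitrile with 0.1% trifluoroacetic acid. Fluid alone can make a pumilacidin producer look negative, because that family remains largely cell-bound. What fluid commonly reveals is bacillibactin, which many species share.

Acquire m/z 800–3500 in positive reflector mode using cyano-hydroxycinnamic acid. Support labels with medium blanks, +22 and +38 Da adducts, and fragment spectra.

Publish "not detected under these conditions" only when all media, times and fractions are negative, the producer is positive, and protein fingerprinting confirms the species. Existing evidence is too sparse to say how often this happens, so compare your own isolates before calling any spectrum representative.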